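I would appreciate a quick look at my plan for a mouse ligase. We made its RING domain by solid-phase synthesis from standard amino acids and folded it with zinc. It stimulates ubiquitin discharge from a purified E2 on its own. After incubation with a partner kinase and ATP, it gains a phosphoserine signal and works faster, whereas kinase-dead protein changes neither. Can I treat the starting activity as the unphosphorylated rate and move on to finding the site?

Yes, you can use that rate as your baseline. Starting activity is suspect when a protein comes from cells, including E. coli, whose kinases may have phosphorylated it before purification. Your domain was assembled chemically from unmodified residues and never passed through a host, so there is no phosphate to remove. Calculate the stimulation against the kinase-dead reaction at equal domain concentrations. Then locate the site by mass spectrometry, make the alanine variant, and see whether it keeps basal activity while losing the response. Regulation in mouse cells will need its own test.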